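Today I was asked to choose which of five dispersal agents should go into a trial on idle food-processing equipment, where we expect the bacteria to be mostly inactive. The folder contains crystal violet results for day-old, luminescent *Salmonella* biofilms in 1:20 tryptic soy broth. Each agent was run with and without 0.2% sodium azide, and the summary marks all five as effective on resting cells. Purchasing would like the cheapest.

I will recommend retesting all five on demonstrably silenced biofilms before we order anything. At 0.2% azide the cells were probably still working, so the cheapest agent might depend on activity that idle equipment lacks. The necessary treatment is likely nearer 6% (w/v) for 2 hours.

That number is only lightly supported. I will check it across 0.5–10%, against untreated wells, logging luminescence every quarter hour overnight, and adopt the gentlest treatment that stays at background. Given the lethal quantities, I will weigh in the hood and wash plates before acidic staining steps.

After pretreatment, each agent and its vehicle will run for 2 and 4 hours, with azide kept at full strength or taken away. A spare plate will confirm suppression, and azide alone must leave the biomass in place. I will rank agents by blank-subtracted stain relative to matched vehicle.

Anything that works only after washout drops down my ranking. Anything that clears dark biofilms advances, although chemical arrest may differ from natural dormancy, so the equipment trial remains necessary.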